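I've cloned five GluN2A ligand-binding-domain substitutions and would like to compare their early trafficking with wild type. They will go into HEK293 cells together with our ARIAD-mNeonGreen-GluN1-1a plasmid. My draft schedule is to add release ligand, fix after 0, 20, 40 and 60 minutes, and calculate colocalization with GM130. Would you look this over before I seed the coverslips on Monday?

Wild-type GluN1/GluN2A can arrive at the HEK293 surface within an hour while its GM130 colocalization never detectably increases. Your schedule could therefore produce six flat lines, whatever the substitutions do. Make surface labeling your endpoint.

Use one part tagged GluN1 plasmid to two parts untagged GluN2A. The next day, apply 1 µM ligand for 60 minutes, leaving a matching coverslip untreated for each construct. After seven minutes in 4% paraformaldehyde, stain without permeabilization using anti-mNeonGreen and a far-red secondary, then fix again.

For at least 50 cells per condition from separate transfections, calculate background-subtracted surface signal over native mNeonGreen. Scale to released wild type and test the logarithms with variant and ligand as factors. A moderate defect may cost about a third of the signal, and a severe one about nine tenths.

The Golgi behavior is not settled across labs, so pilot both measurements on wild type. Include GluN1/GluN3A, which should become Golgi-enriched between 0 and 30 minutes, to show that you can detect a rise.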